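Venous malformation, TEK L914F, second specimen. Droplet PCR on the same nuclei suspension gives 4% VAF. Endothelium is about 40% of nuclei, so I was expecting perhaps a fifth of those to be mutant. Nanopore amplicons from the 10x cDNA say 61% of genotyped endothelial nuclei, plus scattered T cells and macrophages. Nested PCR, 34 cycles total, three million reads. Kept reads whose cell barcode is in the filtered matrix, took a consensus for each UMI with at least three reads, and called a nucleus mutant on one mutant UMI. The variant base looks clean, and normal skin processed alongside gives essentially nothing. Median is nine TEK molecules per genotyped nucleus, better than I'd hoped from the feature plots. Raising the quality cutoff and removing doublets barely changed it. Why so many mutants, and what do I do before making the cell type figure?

Most likely, ambient RNA and PCR chimeras are putting real mutant sequence on the wrong barcodes, and your one-UMI rule turns that into mutant nuclei. Nine molecules is suspiciously high, suggesting chimeras or UMI errors. Barcode matching, consensus calling, quality filters and normal skin wouldn't expose either.

1. Build a strict call set from only barcode and UMI pairs assigned to TEK in the short-read data, collapsing near matches. This loses real molecules too, so watch the mutant fraction.
2. Plot reads per UMI and cut above the low-count peak. Three is too permissive at this depth.
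3. Estimate background from empty droplets and T cells, then require at least two mutant UMIs and an allele fraction above background. Leave poorly covered nuclei uncalled.

Expect roughly 10% mutant molecules in endothelium. If the excess persists, reamplify in independent replicates with fewer cycles and longer extensions, keeping concordant calls.

Make the figure from strict calls, marking sparsely genotyped types unresolved. If mutant immune cells survive, check their DNA before discarding them. Use barcode-only calls just to compare expression within confirmed types, checking that strict calls agree in direction.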